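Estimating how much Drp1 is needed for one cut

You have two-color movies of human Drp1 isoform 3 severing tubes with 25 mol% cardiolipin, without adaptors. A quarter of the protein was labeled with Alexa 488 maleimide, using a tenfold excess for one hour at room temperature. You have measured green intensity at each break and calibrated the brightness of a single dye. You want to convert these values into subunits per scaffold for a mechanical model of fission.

Validate the probe before converting anything. Dividing the dye count by the labeled fraction assumes that labeled and unlabeled subunits enter scaffolds equally and work equally well. This labeling essentially removes lipid-stimulated GTPase activity and may prevent binding. Unlabeled subunits can still make the cuts, leaving your model with scaffolds that appear too small.

First, measure the activity of the labeled stock with no unlabeled protein added, running wild type in parallel. Use 1 µM protein and 1 mM GTP in 20 mM HEPES pH 7.4, 150 mM KCl and 1 mM MgCl₂ at 37 °C. Track phosphate by malachite green with and without 100 nm liposomes (100 µM lipid, 25:75 cardiolipin:DOPC). Stimulation equals the rate with lipid divided by the basal rate. Discard a probe scoring near one, and inspect the absolute rates as well.

Second, apply that stock alone to tubes for ten minutes, wash, and look for retained signal. Failure in either test means recording new movies.

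Third, screen replacements for solubility and aggregation, then repeat both tests. Monomeric EGFP can go on either terminus, but may cost over half the activity. BODIPY-FL iodoacetamide can retain stimulation, although it may promote aggregation and severing with it is unproven. Reports conflict, especially over the better terminus, so verify your own preparation.

Fourth, record with a passing probe on the same kind of tubes, at 25 °C in the assay buffer with 1 mM GTP. The C-terminal fusion and unlabeled Drp1 at 0.5 µM each are a working combination, though not a proven optimum.

Finally, score the fraction of tubes severed in the lipid channel against unlabeled Drp1 at equal radii. Reduce the probe fraction if it falls short, after excluding template faults: fission requires about 20 mol% cardiolipin, weakens above a 200 nm radius and stops above 250 nm. Then calculate subunit numbers, stating equal incorporation as an assumption.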